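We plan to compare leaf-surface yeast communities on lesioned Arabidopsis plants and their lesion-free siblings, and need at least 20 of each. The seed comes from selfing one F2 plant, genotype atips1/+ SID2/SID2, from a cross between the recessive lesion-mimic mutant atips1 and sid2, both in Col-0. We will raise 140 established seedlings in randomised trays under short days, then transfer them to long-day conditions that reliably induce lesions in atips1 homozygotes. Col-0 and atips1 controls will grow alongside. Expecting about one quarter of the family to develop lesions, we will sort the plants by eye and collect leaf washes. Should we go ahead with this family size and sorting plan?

We are scoring visible dead patches, so we need to know whether an atips1 homozygote could look clean, or a sibling could look lesioned. The obvious way to lose lesions in this cross is through sid2, because they depend on salicylic acid. But our parent is SID2/SID2, so none of its selfed progeny can inherit that suppressor. Both lines are Col-0, which also leaves little room for segregating background modifiers. Insufficient light could hide the phenotype, but our long-day conditions induce it reliably, and the atips1 controls will show whether they did so this time.

In the other direction, transfer stress, pests or watering damage could mark normal plants. Those would also affect the Col-0 controls, and randomisation keeps tray position from tracking genotype. Heterozygotes will make up about two thirds of our clean group, but the mutation is recessive and our comparison is between lesioned and lesion-free plants, so they belong there. Sorting by eye measures the trait we want.

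That leaves the numbers. One quarter of 140 gives us 35 lesioned plants, with a binomial standard deviation of the square root of 140 × 0.25 × 0.75, or about 5.1. Falling to 19 or fewer means landing about three standard deviations low, roughly a one-in-a-thousand event. We might worry that mutants establish less well, but we are counting established seedlings raised under short days, where lesions are suppressed. Even if their share slipped to one fifth, we would expect 28 and reach 20 more than 95% of the time. The clean group, at around 105, is nowhere near limiting.

The risk of missing our target or materially mis-sorting the plants is small, so we should go ahead with the family size and sorting plan as they stand.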